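Can an ingredient added only to hold conditions steady change the result? In mildly acidic bacterial broth, strong phosphate buffer can be harmless alone yet make organic acids far more inhibitory, possibly by raising ionic strength.

Likewise, sorbitol used to set the osmolarity around isolated lymph vessels slows their spontaneous contractions even when osmolarity is unchanged, perhaps because the tissue metabolises it. In each case, something supplied in bulk joins in the process.

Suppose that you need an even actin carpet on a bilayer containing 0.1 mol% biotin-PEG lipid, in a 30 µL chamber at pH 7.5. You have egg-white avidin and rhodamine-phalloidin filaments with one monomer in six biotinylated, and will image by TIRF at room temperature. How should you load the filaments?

Whichever buffer you choose, its ions will vastly outnumber the proteins, so their small effects can add up. Here KCl corresponds to phosphate or sorbitol, and filament landing to growth or contraction. Choosing 1 M to discourage sticking leaves avidin nearly bare, probably by masking the positive charge that attracts actin.

High salt can therefore cost you capture itself. Unlike phosphate, though, it should not simply be minimised, because the level that lets filaments approach depends on the linker. These pairings rest on qualitative imaging.

1. Saturate with avidin, rinse, and load at 50 mM KCl. Acidic native streptavidin needs 0.5–1 M instead, while neutravidin accepts low or high salt.
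2. Add 10–100 nM actin for ten minutes, repeating until coverage levels off.
3. Rinse with 150–300 µL of loading buffer.
4. Test specificity in a parallel chamber with unbiotinylated filaments. If many remain, change to neutravidin.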